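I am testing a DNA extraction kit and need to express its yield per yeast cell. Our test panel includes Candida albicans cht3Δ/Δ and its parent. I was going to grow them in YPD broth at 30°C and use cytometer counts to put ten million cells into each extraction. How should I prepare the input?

Use plates, because this mutant stays in clusters in YPD broth. Each cluster counts once, which would inflate your yield per cell.

Grow both strains on Winge agar (0.3% yeast extract, 0.2% glucose and 2% agar, w/v) for 24 hours at 30°C. Restreak onto fresh Winge agar for 14 hours at that temperature, then collect directly into PBS and wash, with no broth step. Separation should be normal under these conditions, but the evidence is slim, so confirm microscopically that both suspensions contain mostly single cells and budding pairs.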